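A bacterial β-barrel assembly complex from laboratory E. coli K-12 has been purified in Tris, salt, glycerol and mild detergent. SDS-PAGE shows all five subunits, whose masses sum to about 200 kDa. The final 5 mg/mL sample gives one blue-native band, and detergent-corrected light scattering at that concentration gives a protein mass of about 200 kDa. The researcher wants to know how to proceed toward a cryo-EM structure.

The decision follows from what extraction does to a complex. A membrane holds proteins in one orientation, whereas detergent lets them tumble and meet through exposed surfaces. If those surfaces stick, as the barrel edges of mitochondrial SAM can, each particle may contain n copies, where n = measured protein mass / mass of one complex. Pairing therefore raises the average above one and produces a slower native band.

That outcome would justify suppressing contacts early. For SAM, this means 200 mM arginine from solubilization through affinity elution, with none during size exclusion. For another protein, thermal unfolding and aggregation screens supply candidates to test at extraction by blue-native PAGE.

Here, however, n = 200/200 = 1, measured at the concentration intended for grids, and the single band agrees. The preparation is already monomeric, so an additive has no pairing to suppress.

Keep the existing buffers and freeze grids. Screen for suitable ice and particle distribution, collect movies, and continue with ordinary two-dimensional classification and three-dimensional refinement.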